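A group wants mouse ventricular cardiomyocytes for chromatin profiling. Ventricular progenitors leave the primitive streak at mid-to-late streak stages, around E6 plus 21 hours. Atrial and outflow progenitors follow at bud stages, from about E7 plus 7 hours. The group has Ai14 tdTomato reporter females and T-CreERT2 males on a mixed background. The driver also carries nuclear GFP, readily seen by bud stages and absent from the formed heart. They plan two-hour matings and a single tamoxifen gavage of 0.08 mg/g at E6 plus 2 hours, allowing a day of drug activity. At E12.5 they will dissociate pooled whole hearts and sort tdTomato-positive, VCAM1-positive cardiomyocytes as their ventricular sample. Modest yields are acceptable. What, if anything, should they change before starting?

Tamoxifen given at E6 plus 2 hours should remain active until about E7 plus 2 hours. That covers the ventricular progenitors leaving the streak at E6 plus 21 hours and ends, on paper, five hours before the atrial and outflow progenitors follow.

Five hours is a thin margin. Two-hour matings fix the time of mating, but littermates can still differ developmentally by half a day, especially on a mixed background. Drug activity also tails off gradually, and cells express T before they leave the streak. In advanced embryos, I therefore expect some atrial and outflow progenitors to recombine, passing tdTomato permanently to their descendants. Earlier dosing would reduce this at the cost of ventricular labelling, without removing the spread in stages.

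The label will also reach other mesoderm, including endocardium and epicardium, but VCAM1 sorting at E12.5 should exclude most of those cells. The driver's GFP is absent from the formed heart, so it cannot disturb the sort, although it also cannot reveal which embryos were advanced during exposure. Ventricular cells that escape recombination cost yield, which is acceptable.

Pooling whole hearts is where stray labelling becomes irreversible contamination. Labelled atrial and outflow myocytes also carry VCAM1, so they would pass both gates. Their chromatin would then blend into the profile, where an open atrial locus could be mistaken for a ventricular feature. Yet just before dissociation, the chambers are easily distinguished under a dissecting microscope, so the unwanted cells can simply be cut away.

They should keep the cross, dose and sort, but dissect the ventricles before pooling, trimming generously to remove the atria, atrioventricular canal and outflow tract. As one check, they should compare an aliquot of the first sort with the discarded atria for an atrial transcript such as Nr2f2. I cannot predict how contaminated whole hearts would be, but I am confident that timing alone is too weak a guarantee of ventricular identity.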